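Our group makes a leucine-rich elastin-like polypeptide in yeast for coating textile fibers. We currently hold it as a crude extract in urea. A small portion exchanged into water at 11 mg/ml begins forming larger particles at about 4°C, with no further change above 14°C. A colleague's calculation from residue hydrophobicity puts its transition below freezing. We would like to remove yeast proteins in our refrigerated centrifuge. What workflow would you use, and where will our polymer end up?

An elastin-like polypeptide can aggregate over a span of ten degrees or so, and at the bottom of that span most of it is still recoverable in the supernatant. Your colleague's calculation reduces this span to one threshold and so suggests total loss. I would expect you to keep around four fifths after a quick cold spin and two thirds after half an hour, probably because extra time sediments more early aggregates.

Make spin duration your first adjustment. Retaining urea seems safer, but 4 M can suppress the transition to 50°C or beyond, leaving nothing to harvest on warming.

1. Separate the polymer from the urea using as little ammonium sulfate as will precipitate it. Start by testing 0.4 M.
2. Dissolve the drained solid in cold water, using about 7.5 ml per gram.
3. Repeat dynamic light scattering at the resulting concentration, every 2°C from 0°C, because concentration shifts the onset. Look for where growth starts and stops, without trusting absolute diameters.
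4. Give separate samples 2, 5, 10, 20 or 30 minutes at 4°C and 17,000 g. Record their final temperatures, since centrifuge warming may add to losses.
5. Run both fractions on a gel, even if the sample looked transparent. Scale polymer band intensities by dilution and fraction volume, then calculate loss = pellet ÷ (pellet + supernatant).
6. Process the batch for 2 minutes if that clears the contaminants, extending only as necessary. Predict retained mass as input × (1 − loss).
7. Let the liquid stand at room temperature for 30 minutes and harvest at 25°C for 20 minutes.
8. Redissolve the product and assess it by gel and A260/A280.

My recovery estimates have a narrow basis in one construct at bench scale. Your yeast extract and rotor may behave differently, so let step 5 decide.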